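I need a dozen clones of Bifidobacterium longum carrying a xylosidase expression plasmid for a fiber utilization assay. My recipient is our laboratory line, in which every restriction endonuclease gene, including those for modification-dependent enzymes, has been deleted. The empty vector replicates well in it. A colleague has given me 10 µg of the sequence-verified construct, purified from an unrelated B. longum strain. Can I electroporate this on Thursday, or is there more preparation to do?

Go ahead on Thursday with your colleague's DNA.

The source of a plasmid deserves attention when the recipient has active restriction enzymes. Methylation from an unrelated strain can then leave recognition sites unprotected, and may attract enzymes that cut methylated DNA, so the plasmid can perform worse than an unmethylated one. For such a recipient, you would prepare it in dam⁻ dcm⁻ E. coli unless you had a matched donor.

Your line has lost both kinds of endonuclease, so that reason to change hosts is gone. You also know that the replicon works in it.

Follow your usual electroporation procedure. About 0.5 µg of plasmid with 100 µL of cold, washed cells is a reasonable start. Recover anaerobically in 0.9 mL of broth for 2.5 hours at 37°C, and select for two to three days beside a no-DNA control. Pick your twelve colonies and confirm the insert.

If you later move to the wild-type parent, reconsider the source, since success in this line says little about a strain that still restricts DNA.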